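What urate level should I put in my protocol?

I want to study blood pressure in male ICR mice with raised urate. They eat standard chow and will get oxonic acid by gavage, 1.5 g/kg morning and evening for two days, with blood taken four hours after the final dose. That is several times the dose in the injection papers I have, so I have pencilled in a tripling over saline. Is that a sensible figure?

Best answer: Pencil in a treated-to-saline ratio near one. Your exact regimen can leave plasma urate about where saline does, apparently because uricase is only partly inhibited. A larger dose by mouth need not reproduce what an injection does.

If you need an increase, add the precursor inosine at 1.5 g/kg to every gavage. Expect around 120 µM, which is just the bottom of the normal human range. Judge blood pressure effects by comparing the combination with inhibitor alone, and use an inosine-only group to detect the precursor's own actions.

A precursor is not always necessary. Seven days of oral potassium oxonate at 250 mg/kg daily can raise urate in Kunming mice, although the accompanying kidney injury could complicate your endpoint.

The evidence for each strain is thin and laboratories get mixed results, so check in your own animals first. Run saline, inhibitor, inosine and the combination, sampling about one, two, four and eight hours after the last dose to catch any early peak. Put that pilot's figure in your final protocol.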